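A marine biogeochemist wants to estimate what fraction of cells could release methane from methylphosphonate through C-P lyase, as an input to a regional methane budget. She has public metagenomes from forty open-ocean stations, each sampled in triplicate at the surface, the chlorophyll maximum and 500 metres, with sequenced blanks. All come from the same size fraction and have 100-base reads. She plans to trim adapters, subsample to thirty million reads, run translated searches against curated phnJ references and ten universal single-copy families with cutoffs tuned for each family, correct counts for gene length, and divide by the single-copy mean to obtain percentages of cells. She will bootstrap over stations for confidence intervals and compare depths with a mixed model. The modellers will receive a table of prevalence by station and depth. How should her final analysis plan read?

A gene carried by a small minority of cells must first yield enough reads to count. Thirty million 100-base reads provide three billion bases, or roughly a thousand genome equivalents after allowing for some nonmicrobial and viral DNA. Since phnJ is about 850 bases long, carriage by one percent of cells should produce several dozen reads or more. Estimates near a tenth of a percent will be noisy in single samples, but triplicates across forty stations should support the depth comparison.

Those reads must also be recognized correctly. Each supplies only 33 amino acids, so it is worth working out how many mistakes the estimate can bear. If just one read in a million were wrongly accepted, she would gain thirty hits, comparable to the whole signal from a rare pathway. Curating references does not establish that the error rate in seawater is lower than that. Because communities change with depth, false hits could distort the profile as well as its level.

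An independent count of the same cells would expose this risk. A working lyase also requires phnI and phnM, so after correction for length and copy number, both should roughly match phnJ.

The final plan should retain the trimming, subsampling and single-copy normalization, but estimate all three genes separately. She should check that their ratios lie near one within samples and that their reads point to the same taxa, then bootstrap and model each. Only unanimous trends should be attributed to the pathway. Discordant estimates should all reach the modellers, with the higher ones flagged as possibly inflated.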